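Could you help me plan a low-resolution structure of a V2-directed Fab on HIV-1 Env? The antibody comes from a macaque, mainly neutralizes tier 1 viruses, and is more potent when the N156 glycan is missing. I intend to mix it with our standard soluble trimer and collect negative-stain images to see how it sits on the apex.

Obtain stabilized CH505.N156Q SOSIP (chimeric gp41, E64K, A316W) as well. Some Fabs with your profile show up only on single protomers of one Env but bind this trimer intact, so your standard construct alone could wrongly suggest that no trimer structure is possible.

Test PGT145 binding before using it for purification, because some N156 mutants bind it poorly and make more non-native particles. Confirm whole trimers by EM, then add Fab. If your standard Env gives only protomer complexes, collect on CH505.N156Q next.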